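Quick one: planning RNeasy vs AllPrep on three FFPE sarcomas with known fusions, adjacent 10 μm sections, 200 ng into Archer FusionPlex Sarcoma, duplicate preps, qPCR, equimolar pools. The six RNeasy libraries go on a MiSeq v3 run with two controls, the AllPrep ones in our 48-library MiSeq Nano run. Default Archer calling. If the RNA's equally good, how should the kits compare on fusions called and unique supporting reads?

Archer's anchored multiplex PCR tags cDNA fragments with molecular barcodes, then amplifies them from gene-specific primers. The software collapses duplicates and requires a minimum number of unique breakpoint-spanning reads and distinct start sites to call a fusion. Unique support therefore depends both on how many fusion molecules entered the library and on how deeply you sequence it.

Your two runs differ enormously in depth. A MiSeq v3 run gives roughly 25 million read pairs, so eight libraries get about 3 million each. A Nano run gives roughly 1 million, so 48 libraries get about 20,000 each. That is around a 150-fold gap, and it coincides exactly with the extraction kit. The qPCR and equimolar pooling only balance libraries within each run.

So even with equally good RNA, RNeasy will look much better. It should call all three fusions with solid support, assuming the blocks are usable. AllPrep will show far fewer unique reads and may well lose calls or disagree between duplicates. For illustration, a junction making up one read in 10,000 would get about 300 raw reads on the v3 run and two on the Nano, which is below default calling thresholds. A highly expressed fusion could still pass. The gap in unique reads will probably be smaller than 150-fold, because the deeper run resequences more duplicates, but it will still swamp any plausible kit effect.

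Put all twelve libraries and the two controls on the same v3 run, which gives roughly 1.8 million read pairs each, and downsample to equal depth before comparing calls, unique reads and start sites. Then equally good RNA should give the same fusions with similar support. Downsampling RNeasy to Nano depth wouldn't rescue the current plan, because both arms would be too shallow.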